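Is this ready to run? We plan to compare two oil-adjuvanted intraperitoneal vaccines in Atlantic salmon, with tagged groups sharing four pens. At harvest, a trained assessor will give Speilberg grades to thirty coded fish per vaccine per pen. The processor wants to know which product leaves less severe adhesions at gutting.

With any single readout, I ask whether it requires more than the thing you want to detect, since real positives can then vanish. Mapping a protein's DNA binding with an attached nuclease, for instance, can fail with a short linker, probably because cutting also requires reach.

Speilberg grading has that weakness as a general safety measure. It includes pigment only at grades 5–6, so it misses the pigment that trout develop without adhesions, along with fluid and microscopic fibrin.

Your endpoint, however, is adhesions in salmon, exactly what the scale was built to grade. Run the plan as written, compare grades allowing for pen, and report which vaccine leaves milder adhesions.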